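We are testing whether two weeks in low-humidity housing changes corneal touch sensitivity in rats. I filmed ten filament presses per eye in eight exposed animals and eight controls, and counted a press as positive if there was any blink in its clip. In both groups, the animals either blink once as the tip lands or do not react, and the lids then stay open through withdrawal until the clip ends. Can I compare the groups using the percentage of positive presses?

Yes, you can. Counting any blink becomes misleading when eyes often blink as the filament comes off. That can happen a week after lacrimal gland excision, when release blinks may disguise a weakened pressure response as hypersensitivity, and the two then need separate scores. Your animals keep their lids open through withdrawal, so your positives already represent pressure responses. Divide positive presses by valid presses for each eye and multiply by 100. Then average the two eyes and compare the housing groups, with each rat contributing one value.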